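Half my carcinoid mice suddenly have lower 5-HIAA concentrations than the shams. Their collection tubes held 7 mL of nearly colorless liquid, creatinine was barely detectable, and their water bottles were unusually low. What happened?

Most likely the water bottles leaked into the collection tubes and diluted the urine. A mouse usually passes only about 1 to 2 mL a day, so 7 mL of nearly colorless liquid with barely any creatinine, beneath a depleted bottle, is probably mostly drinking water. Those low concentrations are not evidence that the tumors stopped secreting.

To confirm it, fill and weigh the same bottles and leave them overnight on empty metabolic cages with dry tubes. Any liquid in the morning shows a leak. Check the stoppers, spouts and drip catchers, and tap the cages too, since some bottles drip only when a mouse knocks them. See whether the affected cages shared a rack or a batch of bottles.

If the tubes stay dry, consider true polyuria with heavy drinking. Catch a fresh drop of urine directly from each affected mouse and check specific gravity and glucose. Concentrated urine points back to the cage, perhaps a mouse playing with the spout. Dilute or glucose-positive urine, especially with weight loss or high water intake in the home cage, calls for blood glucose, kidney tests and a veterinary check. Keep water freely available throughout.

I would flag these collections as failed and repeat them after a few days of rest. The ratio of 5-HIAA to creatinine corrects for added water in principle, but is unreliable with creatinine near the detection limit. If the samples are irreplaceable, rerun them with less assay dilution or by LC-MS/MS. You can also estimate total output as concentration times volume, provided 5-HIAA is quantifiable and nothing overflowed.

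For future runs, weigh bottles before and after collection, and apply the same preset volume and creatinine limits to both groups.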